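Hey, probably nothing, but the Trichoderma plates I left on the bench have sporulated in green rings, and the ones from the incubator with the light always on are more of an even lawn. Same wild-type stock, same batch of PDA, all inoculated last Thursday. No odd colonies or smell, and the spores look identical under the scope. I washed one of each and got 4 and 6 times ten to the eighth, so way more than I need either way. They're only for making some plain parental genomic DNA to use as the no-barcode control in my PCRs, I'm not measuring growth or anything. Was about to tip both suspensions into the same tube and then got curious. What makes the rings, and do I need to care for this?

The rings are almost certainly from the daily light and dark cycle on your bench, and you don't need to care for this. Go ahead and combine the suspensions.

Blue light triggers conidiation in Trichoderma, so as the colony grows outward, each day's light induces a band of spores near the margin, with a sparser zone for each night. Under constant light the cue never stops, and you get an even lawn. The genome is the same either way, so both are equally good for your no-barcode control.

Conidia are tough to break and their pigment can carry through into PCR, so bead-beat well and use a column cleanup if you extract them directly. For cleaner DNA, grow about a million spores per mL in 50 mL potato dextrose broth for a day at 28°C with shaking, then extract the young mycelium. Prep it away from your barcoded strains and PCR products so that it stays a true negative.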